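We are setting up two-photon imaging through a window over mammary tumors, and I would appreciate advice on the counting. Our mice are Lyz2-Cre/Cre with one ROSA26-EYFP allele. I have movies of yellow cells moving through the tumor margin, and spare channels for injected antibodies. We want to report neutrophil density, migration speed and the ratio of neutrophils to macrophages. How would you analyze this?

Reporter movies show only labeled cells, and inside a tumor those can be a much smaller share than in healthy blood, even with Cre on both chromosomes. You could be missing four in five neutrophils and half the macrophages, which would distort both density and ratio.

Use your spare channels for Ly6G and F4/80 to identify cells independently of EYFP, keeping the Ly6G dose low to limit effects on the cells. Count each marker-defined population, then score its yellow fraction, taking background from a Cre-negative tumor imaged identically. Confirm those counts in stained sections, since injected antibodies penetrate unevenly.

The shortfall may not occur in every model, as laboratories report differing results. Check yours by flow cytometry of tumor, blood and lung at the imaging time point. Lung neutrophils should outscore their tumor counterparts, and virtually every alveolar macrophage should glow if the genetics are working.

Base densities and ratios on the antibody-defined counts. Describe speeds from your existing movies as those of EYFP-positive cells only, because the visible subset may behave differently from the rest.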